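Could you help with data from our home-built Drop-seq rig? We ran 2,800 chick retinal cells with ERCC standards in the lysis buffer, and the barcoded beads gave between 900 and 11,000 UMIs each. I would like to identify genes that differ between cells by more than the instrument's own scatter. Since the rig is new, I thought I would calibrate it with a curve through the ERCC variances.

I would calculate that scatter from counting statistics. In droplets, ERCCs can fluctuate far more than endogenous transcripts, which are close to Poisson once bead totals are allowed for. Calibrating on them could hide real retinal differences, and your wide depth range would inflate a raw-count fit further.

First, drop the ERCC rows and sum the remaining UMIs to get N_i for each of your n cells. For a gene with counts k_i, compute M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1), with no log transform. Sampling alone predicts V = M, so rank by V/M.

Next, simulate many matrices from Poisson(N_i × M) and use their ratios to set a cutoff that controls false discoveries. Abundant hits should also clear 1 + 0.01μ, where μ is the mean count.

Finally, test your rig, because this rests on few controls and not every lab sees the same thing. Encapsulate purified retinal RNA and confirm that its genes follow V = M. That run will not reveal variation from lysis.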